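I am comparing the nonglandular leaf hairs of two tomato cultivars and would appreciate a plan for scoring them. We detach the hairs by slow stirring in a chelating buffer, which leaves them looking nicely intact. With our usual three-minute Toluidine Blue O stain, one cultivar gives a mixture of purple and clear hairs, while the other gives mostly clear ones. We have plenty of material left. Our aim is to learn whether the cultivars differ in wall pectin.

First establish how long these hairs take to stain. Gently stirred Arabidopsis trichomes are mostly pale after five minutes but pinkish purple after an hour, whereas vortexed ones mostly color within five minutes. The likely, though unproven, reason is that damage lets dye into the wall. Your cultivars could therefore differ simply in fragility or permeability. The Arabidopsis timing may not transfer to tomato, so treat an hour as a first guess.

1. Wash the hairs of each cultivar into phosphate-buffered saline, and use a cut tip to place 20 µL in each of four tubes.
2. Mix in 20 µL of 0.02% (w/v) Toluidine Blue O in water. This gives 0.01%, a customary concentration that you may need to adjust.
3. Keep the tubes dark, and read one per cultivar at each of 5, 30, 60 and 120 minutes.
4. Mount in water, after a quick rinse if free dye obscures the walls. Using bright field, record pinkish purple, faint and clear hairs separately.
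5. Plot the pinkish purple fraction against time. Select a time at which both curves have flattened, and use it for every replicate. If either is still climbing at two hours, extend the series. This choice matters most, because an early reading can turn a difference in uptake into an apparent difference in composition.
6. Vortex a spare portion with glass beads and stain it as a check on the dye. Faster coloring there is no evidence of extra pectin.
7. Treat another portion of each cultivar with Ruthenium Red. If it turns red while the Toluidine Blue sample stays pale, the hairs contain pectin and your staining conditions need more work.

Suspect a pectin shortage only if a cultivar stays weak with Ruthenium Red as well as prolonged Toluidine Blue, and then verify it chemically. Similar staining would still leave room for a modest difference in content.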